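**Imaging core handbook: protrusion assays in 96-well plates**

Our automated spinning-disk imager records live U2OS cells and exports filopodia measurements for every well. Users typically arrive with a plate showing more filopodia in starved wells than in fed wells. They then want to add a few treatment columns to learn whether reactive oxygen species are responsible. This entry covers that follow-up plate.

1. **Assign starved wells with and without 60 µg/mL catalase.** This comparison matters most because catalase removes extracellular H₂O₂. A general antioxidant is no substitute. Propyl gallate at 20 µM increases starvation-induced filopodia, probably by mimicking superoxide dismutase and converting poorly permeant superoxide into H₂O₂ that enters cells. Tempol could mislead similarly. Include heat-inactivated catalase to check that enzyme activity is required.

2. **Assign fed wells with and without 0.2 mM H₂O₂.** These show whether peroxide alone reproduces the response. For other lines, find a nontoxic effective dose and confirm that catalase blocks it.

3. **Give propyl gallate three conditions, if you use it.** Test fed, starved and catalase-treated starved wells, matching ethanol. An increase that catalase cancels points to H₂O₂.

4. **Use LifeAct and omit antioxidant antifades.** Overexpressed fascin can inflate counts, while antifades can suppress induction.

5. **Rinse twice and treat for two hours.** Starve in glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA. Include glucose add-back wells, because this medium also withdraws serum.

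6. **Export number and length separately.** Propyl gallate adds filopodia without lengthening them, so a combined score obscures what changed.

7. **Calculate the fraction inhibited.** Use (starved − starved with catalase) / (starved − fed) with mean counts from each independently prepared plate, since neighboring wells are only technical replicates.

8. **Read the conditions together.** Suppression by catalase plus induction by peroxide supports mediation by extracellular H₂O₂. Catalase stays outside cells, so its failure leaves internal oxidants possible. Failure of propyl gallate to inhibit never establishes independence from oxidants.

9. **Measure the enhancement on your own plates.** Support comes from one cell line at single doses, and the mechanism is inferred. Propyl gallate might also yield H₂O₂ by oxidizing in medium, and it may still inhibit responses driven by lipid radicals.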